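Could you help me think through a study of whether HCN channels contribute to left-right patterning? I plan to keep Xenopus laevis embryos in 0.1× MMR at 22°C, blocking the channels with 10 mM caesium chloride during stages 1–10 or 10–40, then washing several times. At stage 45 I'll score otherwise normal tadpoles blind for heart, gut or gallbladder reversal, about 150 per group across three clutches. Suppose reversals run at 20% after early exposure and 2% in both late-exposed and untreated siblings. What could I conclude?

You could conclude that caesium exposure during stages 1–10 disturbs left-right patterning, but you could not yet attribute that to HCN channels.

The effect itself would be convincing. About 30 reversals against 3 per 150 is far beyond chance, provided the clutches agree. Blind scoring of otherwise normal tadpoles, and the lack of effect from the longer late exposure, argue against general sickness and point to an early sensitive period, although caesium taken up early may linger after washing.

The difficulty is selectivity. At 10 mM, caesium also blocks inward-rectifier potassium channels, and it competes with the mere 0.2 mM or so of potassium in your medium for transport. Potassium flux and membrane voltage are themselves implicated in early Xenopus laterality, so those targets could give the same result, with the same timing, without any HCN involvement.

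Repeat the early window with ZD7288 or ivabradine, then inject a dominant-negative HCN construct at the one-cell stage and attempt rescue with wild-type channel. Agreement between those approaches would support a role for HCN.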